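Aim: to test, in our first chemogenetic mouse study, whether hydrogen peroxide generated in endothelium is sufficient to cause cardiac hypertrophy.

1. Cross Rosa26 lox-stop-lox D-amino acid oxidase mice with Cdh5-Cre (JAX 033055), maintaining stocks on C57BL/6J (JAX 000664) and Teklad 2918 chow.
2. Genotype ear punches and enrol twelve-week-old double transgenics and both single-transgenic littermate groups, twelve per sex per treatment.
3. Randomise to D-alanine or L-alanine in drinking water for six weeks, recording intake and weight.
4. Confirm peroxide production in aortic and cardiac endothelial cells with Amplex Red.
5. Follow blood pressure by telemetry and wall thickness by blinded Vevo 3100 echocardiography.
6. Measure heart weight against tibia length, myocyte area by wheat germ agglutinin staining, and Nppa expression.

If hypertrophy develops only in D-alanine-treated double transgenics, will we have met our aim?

The claim rests on the words “in endothelium”, so let's trace where the peroxide would be made. D-alanine reaches the whole animal, and Rosa26 can drive expression in nearly any cell. All our specificity therefore comes from Cre, and removal of the stop cassette is permanent in every descendant of a cell that once expressed it.

Cdh5 is a good endothelial marker in adult tissue, but this driver is also active in the embryo, where blood stem cells arise from Cdh5-positive endothelium. We should therefore expect the oxidase in many blood cells, including macrophages within the heart. That may be tolerable when we are imaging vessels and can recognise them by shape. With a circulating substrate, every expressing cell becomes a peroxide source, and oxidant-stressed leukocytes could plausibly promote hypertrophy. Any stray recombination in sensory or autonomic neurons supplying the heart would offer another route.

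Would our controls notice? Single transgenics given D-alanine cover Cre toxicity, cassette leakiness and the native oxidase in kidney. L-alanine and intake records cover amino acid loading and altered drinking. However, unwanted expression would cause disease in exactly the group we expect to respond. Amplex Red would confirm that endothelium makes peroxide without showing that other cells do not.

The Nnt defect in C57BL/6J may alter peroxide handling, but littermates share it, so it mainly limits generalisation. A rise in blood pressure would not defeat sufficiency either, since it could be the mechanism, and telemetry will reveal it.

As planned, a positive result would implicate the Cdh5 lineage, with a real risk of wrongly crediting endothelium alone. I would switch to Cdh5-CreERT2, giving all groups tamoxifen as adults followed by a washout, and verify that the oxidase is absent from marrow, cardiac leukocytes and the ganglia supplying the heart. I am very confident that the present cross would target blood cells, though much less sure that they would drive hypertrophy.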